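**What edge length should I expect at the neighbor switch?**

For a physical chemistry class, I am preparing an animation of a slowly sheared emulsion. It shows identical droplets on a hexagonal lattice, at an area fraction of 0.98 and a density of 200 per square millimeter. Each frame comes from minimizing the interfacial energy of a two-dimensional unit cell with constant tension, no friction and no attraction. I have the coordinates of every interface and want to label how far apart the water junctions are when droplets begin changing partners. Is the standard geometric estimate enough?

The standard estimate is right for this case. The flat contact shrinks until the junctions at its ends meet, and their centers are then separated by

ℓ ≈ 2.0√((1−φ)/ρ).

With area fraction φ = 0.98 and number density ρ = 200 per square millimeter, the square root is 0.010 mm, so your label should read about 20 µm.

You would need more care with footage of a real, tightly packed emulsion between plates. There, a contact can give way suddenly with roughly a junction's width of flat film remaining, even if the droplets are not sticky. The reason is unsettled, and the threshold has to be checked against images and yielding measurements.

Your frames, however, are calculated equilibrium shapes of ordered, identical, frictionless droplets in two dimensions. Those are the assumptions from which the formula is derived, so there is nothing to recalibrate. Find the strain at which the flat length reaches zero, mark that frame as the start of the exchange, and draw your 20 µm label from one junction center to the other.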